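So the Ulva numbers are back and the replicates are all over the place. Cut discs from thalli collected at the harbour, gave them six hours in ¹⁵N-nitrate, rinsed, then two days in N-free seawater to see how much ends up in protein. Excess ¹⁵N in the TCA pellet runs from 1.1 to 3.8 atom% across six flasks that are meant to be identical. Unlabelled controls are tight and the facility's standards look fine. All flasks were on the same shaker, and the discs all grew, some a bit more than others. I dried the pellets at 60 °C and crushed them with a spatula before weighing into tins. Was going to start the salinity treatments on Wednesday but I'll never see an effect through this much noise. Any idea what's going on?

My best bet is differences between thalli. Wild Ulva varies widely in nitrogen reserves, which affects both nitrate uptake and how much old protein dilutes the label. Modest growth differences won't explain that spread. Check whether the high and low flasks came from different plants.

The other good candidate is the spatula crushing, since each tin may contain a few unevenly labelled fragments. Unlabelled controls would look tight either way. Grind the leftover highest and lowest pellets to flour in a bead mill or mortar, cleaning between samples, and submit three tins of each. If the values converge, it was subsampling. If they stay apart, rewash some powder twice with cold 5% TCA and then ethanol. A drop indicates trapped soluble label, while no change points to the algae. Send washed portions in the same batch to save time.

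For the salinity run, cut discs from the same blade region, let them recover together for two or three days, and put one from each of eight to ten thalli in every flask. If you're testing what happens after uptake, label them in one well-mixed bath. Homogenise each flask's entire contents. Alternatively, split each thallus across all salinities as a block, which is better for generalising across plants.

Keep Wednesday if you can fit in that recovery, since these changes don't depend on the reruns.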